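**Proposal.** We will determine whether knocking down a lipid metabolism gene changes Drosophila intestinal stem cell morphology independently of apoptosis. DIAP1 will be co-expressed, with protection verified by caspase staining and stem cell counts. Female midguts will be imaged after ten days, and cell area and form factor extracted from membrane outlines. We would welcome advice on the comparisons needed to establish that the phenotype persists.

**Review.** Most readers will ask whether apoptosis is really blocked, which your verification covers. My concern is that the groups may contain different mixtures of small and large objects. When magnitude affects a score, changing that mixture shifts the average without any change in the quality supposedly measured. Mice that learn a blink weakly, for instance, can seem to time it badly, because small random eyelid movements form more of their detected responses.

Your equivalent of blink amplitude is cell area, although here it is the large objects that look aberrant. An excess of them could persuade you that deformation continues without apoptosis.

DIAP1 is not morphologically neutral. It can enlarge these stem cells by itself, and larger cells have more convoluted outlines even in controls. Please include DIAP1 alone alongside control, knockdown and combined genotypes, and claim persistent enlargement only above that baseline. For shape, subtracting the DIAP1-only mean may fail, since knockdown can strengthen the dependence on area. Instead, compare the combination with each single treatment over a common area range, using Mann–Whitney tests on gut medians, and show that the conclusion survives other cutoffs.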